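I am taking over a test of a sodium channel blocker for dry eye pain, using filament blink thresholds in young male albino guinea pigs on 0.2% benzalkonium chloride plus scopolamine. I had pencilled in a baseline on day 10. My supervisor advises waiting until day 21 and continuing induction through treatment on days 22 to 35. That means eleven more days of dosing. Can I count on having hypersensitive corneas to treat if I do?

Yes. In these animals on this regimen, corneas are hypersensitive by day 21 and stay so through day 35. On my original date, practical experience says I would find them swollen, sometimes ulcerated and almost numb, and I might have blamed permanent denervation. The later schedule hasn't been compared with other timings, but it works.

I will arrange veterinary monitoring and humane endpoints, keep inducing throughout as welfare allows, and take the baseline on day 21. Once ulcers have largely healed and sensitivity exceeds that of saline controls, I will randomize.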